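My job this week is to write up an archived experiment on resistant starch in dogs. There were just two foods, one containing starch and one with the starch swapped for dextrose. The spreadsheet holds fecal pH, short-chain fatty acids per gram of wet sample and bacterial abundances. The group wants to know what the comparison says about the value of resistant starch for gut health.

What were the stools like? The spreadsheet doesn't say, and my conclusion depends on it. Swapping out all the starch can mean about 45% dextrose, which can cause diarrhea, most likely through osmosis. That alone might raise pH, cut fatty acids by more than half and rearrange the microbiota. Simply subtracting one diet from the other would credit all of it to resistant starch.

I'll request the recipe, stool scores, fecal dry matter, food intake and body weights. Experience differs between labs, so I need those records before assuming anything. Dividing each wet concentration by its dry matter fraction will handle the extra water, but won't undo illness.

If control stools were normal, my concern recedes. If they were diarrheic, I'll write that the resistant starch effect cannot be determined. If nobody recorded them, diarrhea stays a likely explanation.

A repeat should compare several tolerated starch foods, including a piloted, highly digestible control. I'd plan for subtle effects, since low resistant starch levels can differ fourfold with similar total acids and bacteria.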